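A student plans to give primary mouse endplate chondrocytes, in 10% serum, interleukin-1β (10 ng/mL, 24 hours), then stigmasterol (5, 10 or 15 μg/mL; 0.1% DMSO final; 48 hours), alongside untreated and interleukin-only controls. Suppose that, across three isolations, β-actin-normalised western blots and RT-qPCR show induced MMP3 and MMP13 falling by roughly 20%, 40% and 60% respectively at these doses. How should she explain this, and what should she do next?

Stigmasterol appears to suppress interleukin-1β-induced MMP3 and MMP13 dose-dependently, at both mRNA and protein levels. Since the interleukin-only control lacks DMSO, could the solvent be responsible? Chondrocytes generally tolerate 0.1% well, and every dose contains the same amount. DMSO might shift the exact percentages slightly, but it cannot explain suppression deepening from 20% to 60% as only stigmasterol rises. Next she should test the mechanism by measuring NF-κB p65 phosphorylation or nuclear entry, and see whether collagen II and aggrecan are preserved, including routine vehicle and viability controls in those runs. Her reading holds: stigmasterol dampens the induction of these matrix-degrading enzymes.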